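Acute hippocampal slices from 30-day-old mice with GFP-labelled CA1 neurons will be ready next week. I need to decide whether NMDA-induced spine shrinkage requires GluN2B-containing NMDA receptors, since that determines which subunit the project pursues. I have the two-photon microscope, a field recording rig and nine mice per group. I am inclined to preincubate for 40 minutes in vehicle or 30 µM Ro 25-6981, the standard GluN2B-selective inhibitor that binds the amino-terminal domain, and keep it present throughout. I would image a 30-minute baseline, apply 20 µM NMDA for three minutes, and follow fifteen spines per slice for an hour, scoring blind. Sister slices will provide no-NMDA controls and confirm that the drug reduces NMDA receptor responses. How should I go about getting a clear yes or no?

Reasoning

Bleaching or declining slice health could make spines appear to shrink, but your baseline and no-NMDA slices would reveal that. Nine mice per group is also reasonable for detecting a large block, provided the mouse is your unit of analysis.

The concentration is more troubling. Ro 25-6981 inhibits GluN2B receptors at around 10 nM, but also half-inhibits GluN2A receptors at roughly 50 µM. On a simple binding curve, 30 µM gives 30 divided by 80, or nearly 40 percent inhibition of GluN2A. If shrinkage needs a threshold amount of receptor activity, that could abolish it and point you to the wrong subunit. Your field recordings would show a smaller response whichever subunit was affected.

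Lowering the dose fixes that, but suppose the spines still shrink. By day 30, many CA1 receptors contain both GluN2A and GluN2B, and these are only partly inhibited at selective doses. The drug also reduces channel opening while leaving agonist binding intact, and NMDA receptors can drive spine shrinkage through agonist binding without ion flow. GluN2B could therefore be essential and still deliver its signal while your recordings confirm that the drug is working. Neither more drug nor more mice would distinguish that from true independence, whereas removing the subunit would.

I am confident that the experiment as proposed risks misleading you in either direction, so run it with two changes. First, use about 1 µM Ro 25-6981, and take a clear loss of shrinkage, judged against the matching no-NMDA controls, as good evidence for yes. Second, if shrinkage persists, withhold your no until you have repeated the imaging after sparse postnatal deletion of GluN2B in CA1, for example with Cre in floxed Grin2b mice. Normal shrinkage in neurons lacking the protein would justify moving on. Next week's slices can give you a reason to pursue GluN2B, but they cannot rule it out.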